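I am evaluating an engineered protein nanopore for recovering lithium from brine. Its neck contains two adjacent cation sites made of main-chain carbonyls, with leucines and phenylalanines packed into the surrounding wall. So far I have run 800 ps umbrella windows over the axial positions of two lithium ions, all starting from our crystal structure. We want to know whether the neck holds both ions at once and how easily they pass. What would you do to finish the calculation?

I would look at those wall residues before trusting any map. When a residue's main chain binds an ion, its buried side chain can control the binding geometry, as F357 does for chloride in CLC-ec1. A torsion that rarely turns in 800 ps leaves windows with arbitrary rotamer proportions, and a stable ion pair may then appear unstable. Neither overlapping histograms nor a crystal start rules this out, because the favored rotamer can change as the neck fills.

1. Screen the existing runs. For each residue lining the neck, even through its carbonyl alone, trace the side-chain torsions in every window. Mark those with sparse transitions or a dependence on lithium count. How widely this effect occurs outside CLC proteins is uncertain, and if everything interconverts many times per window, you can skip the restraints.

2. Map each rotamer on its own. This matters most. Keep one dihedral restraint, barely sufficient to prevent escape, across the whole grid. Give each lithium its own axial umbrella, with 20 kcal/mol/Å² springs at 0.5 Å intervals, and solve WHAM independently for every rotamer.

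3. Profile the torsion in the vacant, one-ion and two-ion neck. Springs of 20 kcal/mol/rad² at 10° intervals are a sensible start, but raise the stiffness if gaps appear at barriers. Seed from each rotamer in turn, treating any mismatch as incomplete convergence.

4. Present the maps as conditional results whose absolute heights cannot be compared. The equilibrium map is W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}, with Wₛ denoting rotamer s's map after removal of the within-basin restraint bias. To get pₛ, hold the ions at reference positions z₀ and integrate the normalized Boltzmann weight of the torsional profile over basin s. Biasing both ions and the torsion together is a costlier alternative.

5. Compare the two calculations. Filling both sites should enrich whichever rotamer stabilizes the pair. Resolve any contradiction before judging the pore.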